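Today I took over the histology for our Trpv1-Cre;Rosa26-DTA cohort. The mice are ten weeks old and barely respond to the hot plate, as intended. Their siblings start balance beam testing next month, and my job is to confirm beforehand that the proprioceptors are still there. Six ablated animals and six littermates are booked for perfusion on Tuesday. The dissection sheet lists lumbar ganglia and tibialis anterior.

That sheet would have me discard the tissue most likely to be affected. Cre records embryonic Trpv1 expression, which includes proprioceptors serving the back. Limb proprioceptors are molecularly different, so tibialis could look perfect regardless. Only about one in ten L3-L4 proprioceptors is back-type, against six in ten at mid-thorax. Losing half of them would mean an easily missed 5% lumbar drop but a 30% thoracic one.

I am adding three things for Tuesday.

1. I will keep T6-T9 ganglia apart from L3-L4 and count cells positive for both parvalbumin and Runx3 per ganglion.
2. I will take erector spinae alongside tibialis, label VGLUT1 and neurofilament, and record absolute numbers of innervated spindles and tendon organs in matched regions.
3. I will save thoracic and lumbar cord to count VGLUT1 boutons on ChAT-positive motor neurons, scoring the back-supplying median column separately from the lateral column.

The extent of killing is uncertain, so the littermate comparison has to decide. I will write "spared" only if the trunk measures hold up too.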